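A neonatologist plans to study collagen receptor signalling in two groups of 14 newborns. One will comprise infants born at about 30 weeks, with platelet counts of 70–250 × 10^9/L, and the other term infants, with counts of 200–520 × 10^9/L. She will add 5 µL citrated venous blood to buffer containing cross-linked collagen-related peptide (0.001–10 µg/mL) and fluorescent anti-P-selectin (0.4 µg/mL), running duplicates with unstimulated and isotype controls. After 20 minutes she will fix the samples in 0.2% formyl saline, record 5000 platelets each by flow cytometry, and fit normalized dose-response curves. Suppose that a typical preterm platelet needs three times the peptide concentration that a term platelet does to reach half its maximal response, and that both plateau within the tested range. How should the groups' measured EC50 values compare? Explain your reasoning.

Flow cytometry measures P-selectin on each platelet individually. Recording 5000 platelets takes longer in a sample with a low count, but it does not make them dimmer. Normalizing each curve then removes differences in maximal expression, leaving the EC50 as a measure of sensitivity.

The higher term counts could still matter if the platelets used up the reagents or stimulated one another. Assuming a reaction volume of about 50 µL, even the highest count supplies only 2.6 million platelets, carrying roughly 20 fmol of the collagen receptor GPVI. A plausible mid-curve peptide concentration of 0.1 µg/mL supplies roughly 500 fmol of triple helices, so little is lost to binding. The antibody, at roughly 130 fmol, also exceeds the 40 fmol or so of P-selectin exposed at full activation. Diluting the blood in an unstirred tube limits both platelet contact and feedback from released ADP. A typical count difference of about twofold should therefore have little effect beside a threefold difference in sensitivity.

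**The preterm EC50 should be about three times the term EC50.** The normalized preterm curve will lie about 0.5 log units to the right, with both curves levelling off at 100%. For example, a term EC50 of 0.1 µg/mL would correspond to about 0.3 µg/mL in preterm infants. Individual infants will scatter around their group's value, so the comparison is best made on log EC50.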